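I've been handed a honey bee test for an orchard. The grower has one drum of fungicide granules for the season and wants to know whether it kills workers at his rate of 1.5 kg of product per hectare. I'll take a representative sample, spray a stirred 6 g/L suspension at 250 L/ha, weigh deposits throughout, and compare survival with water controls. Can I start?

Wandering sprayer output is the first thing anyone would query, and the deposit weighings cover it.

I do notice that everything comes from one container of unmeasured strength. A batch can differ from its specification, and its effects then get assigned to the wrong amount of ingredient. If I were reporting per gram of active substance, a weak drum would make that substance look too safe, and I'd need the granules and spray assayed.

But that mistake requires converting product into active ingredient through the label, which I never do. The question is about kilograms of this product, from the very drum he'll use, and my balance measures that directly. Whatever it contains, my bees and his trees get the same material.

I'll go ahead. Six grams per litre at 250 L/ha gives 1.5 kg/ha, and I'll report survival at that rate of his formulated product.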